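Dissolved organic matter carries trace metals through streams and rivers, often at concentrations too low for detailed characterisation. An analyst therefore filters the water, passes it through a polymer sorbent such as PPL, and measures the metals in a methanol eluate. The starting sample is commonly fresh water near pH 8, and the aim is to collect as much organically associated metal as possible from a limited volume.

Acidify the filtrate to pH 2 with trace-metal-grade HCl before it touches the sorbent. Leaving the pH unchanged protects complexes, but most are charged and wash through. Protonation raises organic retention roughly fourfold, which outweighs dissociation:

Metal yield ratio = carbon yield ratio × fold change in extract metal/carbon.

Copper per unit carbon falls by about half, so its yield doubles. Cobalt yield roughly quadruples, and chromium yield increases tens of times. By mid-estuarine salinity, copper and nickel no longer benefit. These factors come from limited evidence, so verify them by extracting replicates at both pH values.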